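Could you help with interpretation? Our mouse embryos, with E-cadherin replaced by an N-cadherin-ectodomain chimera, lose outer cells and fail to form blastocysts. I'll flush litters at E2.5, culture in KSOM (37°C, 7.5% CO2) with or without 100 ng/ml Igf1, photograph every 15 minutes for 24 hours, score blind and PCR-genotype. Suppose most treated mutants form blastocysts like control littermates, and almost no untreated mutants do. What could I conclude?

If this result later proved misleading, I would look first at genotyping, because a heterozygote that lost its wild-type band in a low-input PCR would masquerade as a rescued mutant. But that error would have to account for most treated mutants while sparing the untreated group, where miscalled heterozygotes would also form blastocysts. Their near absence there makes it unlikely. Roughly Mendelian ratios in both groups, counting degenerated embryos, would reinforce that.

Next I would consider the 24-hour window. Igf1 might simply accelerate cavitation in embryos that would get there anyway, or postpone their collapse until after filming. Simple delay fits poorly with untreated mutants losing outer cells, and your films should distinguish disintegration from slow development. Later collapse remains possible, but that limits the duration of the rescue without undoing it.

Finally, residual maternal E-cadherin could help these embryos hold together. It should be equally present in treated and untreated littermates, so it cannot explain the difference, although the rescue might rely on it.

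I would conclude that added Igf1 is sufficient to restore blastocyst formation in most mutants under these conditions. The chimera can therefore support a cavitating trophectoderm when given extra growth factor stimulation, which argues against an insurmountable adhesion defect and fits inadequate survival signalling, probably through Igf1r. It would not yet show that E-cadherin normally activates Igf1r, since Igf1 could bypass a different defect, or that the rescued embryos can implant. Comparing Igf1r phosphorylation and apoptosis across genotypes and treatments would be the useful next step.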